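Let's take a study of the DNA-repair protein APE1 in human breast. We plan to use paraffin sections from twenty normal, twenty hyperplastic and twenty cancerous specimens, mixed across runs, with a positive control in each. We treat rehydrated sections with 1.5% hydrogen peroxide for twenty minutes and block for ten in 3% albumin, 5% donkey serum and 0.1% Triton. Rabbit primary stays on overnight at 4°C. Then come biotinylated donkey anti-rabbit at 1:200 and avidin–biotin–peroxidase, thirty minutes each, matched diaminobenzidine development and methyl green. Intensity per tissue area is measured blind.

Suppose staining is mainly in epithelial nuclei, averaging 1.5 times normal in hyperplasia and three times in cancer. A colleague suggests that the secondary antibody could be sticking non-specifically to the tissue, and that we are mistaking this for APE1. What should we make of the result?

The colleague's mechanism can be sized from the amounts involved. A typical secondary at 1:200 is roughly 5 µg/mL, whereas 5% donkey serum supplies roughly 500 µg/mL of donkey IgG, alongside 30 mg/mL albumin. Sticky sites therefore meet about a hundredfold excess of similar antibody first, and ten minutes allows ample diffusion through a section a few micrometres thick. Residual sticking, or cross-reaction with human IgG, would favour stroma, vessels and plasma cells. To explain the result, it would have to supply about two thirds of the cancer signal while selecting epithelial nuclei, exactly where APE1 is expected. That is unlikely.

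The detection reagents could also produce background, but twenty minutes in 1.5% peroxide should exhaust most endogenous peroxidase. Endogenous biotin is largely mitochondrial and would give granular cytoplasmic staining, which does not fit the pattern either.

The denominator matters more for what the numbers mean. Intensity per tissue area combines staining per nucleus with the number of nuclei in that area. If epithelium occupied roughly 20% of a normal field and 60% of a tumour field, identical cells would give a threefold difference. That is realistic for whole fields, although much less so for regions drawn around epithelium. Diaminobenzidine also saturates at strong staining, so the ratios are only semiquantitative.

The staining is most reasonably read as APE1, with more per tissue area in hyperplasia and more again in cancer. Non-specific secondary binding is a poor explanation, and a section from each group with the primary omitted should settle the objection by leaving the nuclei essentially free of brown stain. Any further claim that each cell contains more APE1 requires scoring intensity within epithelial nuclei, which can be done on the existing images.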